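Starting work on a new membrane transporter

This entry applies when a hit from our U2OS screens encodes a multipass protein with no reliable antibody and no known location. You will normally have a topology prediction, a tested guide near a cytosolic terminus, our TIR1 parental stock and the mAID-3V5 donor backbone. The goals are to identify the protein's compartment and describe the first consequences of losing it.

1. Make matched V5-only and degron knock-ins, with equal epitope copies, keeping the small tag near 4 kDa or below. The degron can misroute most of the protein, and growth can hide this because a small delivered pool may suffice.
2. **Assign the compartment from the V5-only line.** Co-stain markers across the cell cycle to catch temporary residence.
3. Image untreated degron cells alongside, adding endoplasmic reticulum and Golgi markers. Divide masked signal by whole-cell signal after background subtraction. Differences exceeding clonal variation suggest misrouting, whose mammalian frequency is unknown.
4. Run both lysates on one gel, because changed band proportions can expose altered processing.
5. Settle disagreements provisionally in favor of V5 alone. Verify with another insertion site, since small tags can also interfere.
6. Deplete with the degron line only if it behaves normally untreated, degrades well and is rescued by a degron-free copy. Otherwise, redesign it. Confirm specificity by independent knockdown.
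7. Always include untreated degron and auxin-treated parental samples, because either tagging or auxin can shift molecular baselines.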